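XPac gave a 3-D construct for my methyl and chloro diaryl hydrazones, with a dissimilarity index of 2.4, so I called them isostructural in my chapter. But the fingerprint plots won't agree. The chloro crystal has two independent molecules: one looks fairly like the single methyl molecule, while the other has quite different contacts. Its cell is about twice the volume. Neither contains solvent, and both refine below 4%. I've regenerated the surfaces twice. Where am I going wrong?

Your surfaces are probably fine. Most likely XPac matched only one of the two independent chloro molecules. Alternate molecules still repeat in three dimensions, so they can give a 3-D construct with half the crystal unmatched. The 2.4 describes only the matched molecules.

First check whether the construct includes both independent molecules. Rerun with all corresponding non-hydrogen atoms and inspect each molecule's result. Then run Mercury's Crystal Packing Similarity to expose unmatched neighbours, allowing molecular differences, with 20%/20° tolerances. Use 20 to 30 molecules, since with elongated molecules the default 15 can miss different stacking.

If the neighbour positions match, you may instead have a superstructure in which every second molecule shifts or twists, doubling the cell. XPac compares only the atoms you selected, whereas fingerprints respond to every contact. Overlay the two chloro molecules, looking for a ring flip or twist, and compare their hydrogen bonds and chlorine contacts.

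If the difference is mainly in the sharp spikes, check the NH hydrogen positions and any disorder, which can distort fingerprints despite a low R factor. Missed symmetry is unlikely with such different environments.

Keep "isostructural" only if the construct includes every molecule and the larger cluster overlays completely. Then report the number matched, RMSD, atoms and tolerances, note the doubled cell and Z′ = 2, and give the cell transformation. Otherwise, describe the shared framework, layer or chain and how the rest differs. Either way, show all three fingerprints separately.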